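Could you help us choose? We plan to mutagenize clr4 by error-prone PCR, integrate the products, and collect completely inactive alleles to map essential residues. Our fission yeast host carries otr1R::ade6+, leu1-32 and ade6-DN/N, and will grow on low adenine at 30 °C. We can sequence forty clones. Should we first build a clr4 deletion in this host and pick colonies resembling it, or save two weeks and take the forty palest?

Your second option assumes that the end of the visible scale is also the end of the biological one. With an indirect readout, though, the background helps set where total loss falls. If it falls partway along, selecting the extreme favors samples in which something else has happened.

Your readout is pigment, and the relevant background is the endogenous ade6 allele. Although clr4∆ is almost white with ade6-m210, it can remain distinctly pink with ade6-DN/N, despite having no H3K9 methylation. Whiter clones cannot have less Clr4 activity than a deletion, and may carry additional changes affecting chaperones, transcription or pigment synthesis. You could discard true nulls while calling harmless substitutions inactivating.

So build the deletion. The color difference is unexplained and labs report different shades, which means you need to see your own. Plate it beside the parent for four days at 30 °C on the screening medium. If it is pink, pick matching pinks and leave both reds and near-whites. Restreak beside the controls before sequencing. Before calling an allele inactive, confirm by ChIP that H3K9me2 falls to background at dg and tlh, relative to act1.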